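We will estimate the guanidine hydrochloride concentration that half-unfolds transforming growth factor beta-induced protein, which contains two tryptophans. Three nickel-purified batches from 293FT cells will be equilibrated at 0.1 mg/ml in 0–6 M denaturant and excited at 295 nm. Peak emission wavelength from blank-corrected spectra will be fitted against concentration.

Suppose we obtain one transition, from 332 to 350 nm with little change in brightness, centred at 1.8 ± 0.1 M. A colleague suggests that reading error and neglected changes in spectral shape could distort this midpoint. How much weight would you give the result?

Peak wavelength is not strictly proportional to the fraction unfolded, because the maximum of a mixed spectrum leans towards the brighter or narrower component. Serious bias arises mainly when one state is much brighter than the other. Here brightness barely changes, and the two bands, each roughly 50–60 nm wide and only 18 nm apart, merge into one peak that moves smoothly.

The remaining difference in shape might move the apparent halfway point by roughly five to ten percentage points of unfolding. For a typical cooperative transition spanning about 1 M denaturant, that is around 0.1 M or less, comparable to the stated uncertainty. A reading error of 1 nm is about 6% of the total shift, and random errors largely average out across the fitted curve and three batches.

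I would therefore give the result substantial weight. The shift is what buried tryptophans becoming exposed to water should produce, and it is reasonable to report 1.8 ± 0.1 M as the unfolding midpoint measured by tryptophan fluorescence.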